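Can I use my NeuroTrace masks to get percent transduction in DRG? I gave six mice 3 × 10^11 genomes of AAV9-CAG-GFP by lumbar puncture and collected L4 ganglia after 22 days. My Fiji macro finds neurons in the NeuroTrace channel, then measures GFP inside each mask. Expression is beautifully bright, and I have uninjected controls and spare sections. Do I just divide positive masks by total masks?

Best answer: Check outside the masks first. At this dose, intensely green neurons can lack NeuroTrace, so your macro may undercount positives. Overlay the masks on unsaturated GFP images and add missed cells with neuronal size, shape and a nucleus. Using one control-derived threshold, report 100 × (positive masks + added positives)/(all masks + added positives) beside your original percentage. This correction is unvalidated and may be small. Also score adjacent H&E sections blind for satellite cell nodules replacing neurons. If you find lesions, your percentage describes surviving neurons only.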